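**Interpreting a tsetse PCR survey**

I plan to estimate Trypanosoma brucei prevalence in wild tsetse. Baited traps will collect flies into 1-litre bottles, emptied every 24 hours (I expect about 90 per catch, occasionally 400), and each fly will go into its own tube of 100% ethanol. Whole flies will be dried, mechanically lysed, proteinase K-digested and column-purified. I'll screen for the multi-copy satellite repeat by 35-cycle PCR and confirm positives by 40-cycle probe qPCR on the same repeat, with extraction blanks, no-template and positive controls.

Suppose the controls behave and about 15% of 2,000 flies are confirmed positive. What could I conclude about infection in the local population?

The detail that matters is that the flies share a bottle for up to 24 hours before they get their own tubes. Crowded tsetse defecate on one another, and faeces from an infected fly, or one digesting an infected bloodmeal, can contain trypanosome DNA. Whole-fly extraction recovers whatever is on the outside too.

Could that be enough to matter? Yes. The satellite occurs in roughly 10,000 copies per genome, so less than one parasite's worth of DNA can give a positive. If just 1% of flies were infected, about 60% of 90-fly catches, and nearly all 400-fly catches, would include a potential source. Ethanol preserves the transferred DNA, the qPCR confirms the same material, and your controls never enter the bottle.

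You could therefore conclude that Trypanozoon DNA is present locally, but not that 15% of flies are infected. That figure could be a severalfold overestimate. Even DNA inside a fly may come from a recent meal, and mature salivary gland infections are usually below 1%. The repeat also cannot identify the human-infective subspecies.

To estimate prevalence, collect flies individually or empty traps much more often, validate a surface decontamination step, and test dissected midguts and salivary glands from a fresh subset, using clean instruments for each fly. Put marked, uninfected colony flies in some bottles to measure transfer. Record each fly's catch too, because weak positives clustering around a strongly positive fly would suggest contamination.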